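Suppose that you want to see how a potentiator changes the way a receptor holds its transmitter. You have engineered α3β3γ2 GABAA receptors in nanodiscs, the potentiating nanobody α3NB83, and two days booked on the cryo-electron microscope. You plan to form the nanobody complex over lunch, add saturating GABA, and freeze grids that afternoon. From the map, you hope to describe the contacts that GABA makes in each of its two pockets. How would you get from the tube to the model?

Most of you would build two GABA molecules, since the agonist is saturating and the nanobody covers neither pocket. But when α3NB83 goes in first, one pocket ends up closed with no visible GABA. It belongs to the β subunit that the nanobody touches. When GABA goes in first, you see it in both.

So turn your afternoon around. Incubate the receptor with 200 µM GABA, and only then add 5 to 7 µM nanobody. It will still bind.

When you have the map, trace the nanobody's contacts, even the small ones, so you know which pocket to watch. Set the contour so that GABA is strong in one pocket, and look at the other without touching the slider. Don't let a closed loop C persuade you, because that lid can be down with no density beneath it.

Probably the nanobody shuts the lid before GABA arrives, although we cannot exclude GABA that is bound and poorly resolved. Either way, add GABA first, and build only the ligands you can see.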